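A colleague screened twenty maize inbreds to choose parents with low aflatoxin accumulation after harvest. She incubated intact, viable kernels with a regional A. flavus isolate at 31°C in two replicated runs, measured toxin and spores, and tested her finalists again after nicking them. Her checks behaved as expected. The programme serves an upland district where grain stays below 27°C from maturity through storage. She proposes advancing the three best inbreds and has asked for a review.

Her selection can go ahead. A ranking obtained at 31°C becomes doubtful when the crop will face hotter conditions at harvest or in storage. At around 35°C, living kernels can lose their resistance while the fungus continues to contaminate them, and parents intended for such places need a second screen in the heat. Grain in this district stays below 27°C, so it never meets the conditions that would call for that screen.

There is also no need to move the assay down to the local temperature. In cool incubations, toxin can remain so low in all living entries that good and poor lines become hard to tell apart. Her customary setting distinguishes the checks, which is what she needs.

She should finish in the ordinary way by comparing log toxin values among inbreds, allowing for run, and advancing the best three with the spore counts and nicked-kernel results taken into account. Those cover fungal reproduction and damaged grain, which intact-kernel toxin alone would miss. Any claim about resistance in the standing crop will still require field testing.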